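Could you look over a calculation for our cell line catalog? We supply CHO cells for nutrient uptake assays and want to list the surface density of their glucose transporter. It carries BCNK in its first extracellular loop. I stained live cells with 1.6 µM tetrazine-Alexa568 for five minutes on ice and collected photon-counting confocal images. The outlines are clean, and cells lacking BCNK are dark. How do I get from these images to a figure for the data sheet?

Counting each dye as one transporter and stopping there could make your figure about five times too low. Clean outlines show specificity, yet most transporters may remain unlabeled. On living cells the reaction runs quickly for a minute or two, then creeps along, well behind solution predictions. Warming or waiting recovers little, and raising the dye concentration gives modest gains while endangering the cells.

Keep your staining conditions and repeat with eGFP fused to a cytoplasmic end of the transporter. Calibrate both fluorophores in solution by fluorescence correlation spectroscopy, with your imaging settings unchanged: brightness B is count rate divided by particle number. Tetrazine quenches the dye, so first give that sample 30 minutes with a 500-fold excess of BCNK.

For 15-40 cells, use a shared membrane mask and convert each color to N = mean counts / (pixel dwell time × B). Divide the eGFP number by 0.8 to include nonfluorescent copies. N(dye) / N(eGFP) is then your labeled fraction. For the data sheet, use equatorial sections and report N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

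The fivefold estimate rests on thin evidence and labs disagree, so confirm it in your CHO line.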